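Neurofilament staining is meant to tell us whether a nerve terminal has survived an antibody attack. But within hours of injury, the filaments can break into pieces that stay put and still stain. Count positive terminals, and you count wrecked ones as healthy. You have to look for continuous branches.

Now consider a lymph node draining a fluorescent tumour. Resident cells gather the fluorescent protein on their networks, and the node glows even without metastasis. You have to look for intact cells filled with reporter. In both cases, the label is present where the thing you care about is missing.

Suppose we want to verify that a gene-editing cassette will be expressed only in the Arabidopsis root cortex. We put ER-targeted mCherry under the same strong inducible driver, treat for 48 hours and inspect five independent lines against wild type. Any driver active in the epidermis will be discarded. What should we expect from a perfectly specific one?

Once again, mere signal is standing in for its source, and a label that exists apart from its source gives false positives. The cortex is our tumour, and the epidermis our node. Unlike the nerve fragments, this label can travel. We may well see faint epidermal fluorescence in every line, and discard a good driver.

That's because ER-targeted mCherry can also give free mCherry, which passes through plasmodesmata. Here too, the pattern helps. Take thin sections through epidermal nuclei, and expose for that layer. A ring around a dark nucleus, with a network, indicates expression. A filled nucleus and cytoplasm probably means imported protein, although weak expression isn't excluded. Before you reject that driver, retest it with ER-targeted YFP at comparable sensitivity.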